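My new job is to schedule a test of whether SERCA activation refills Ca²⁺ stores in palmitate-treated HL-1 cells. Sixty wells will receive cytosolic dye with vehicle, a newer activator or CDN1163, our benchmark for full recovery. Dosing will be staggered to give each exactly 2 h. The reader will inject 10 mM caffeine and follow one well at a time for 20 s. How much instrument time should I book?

Unequal exposure between the first and last wells would be the obvious concern, but the staggering handles it.

What bothers me is a fixed window that presumes all treatments change the response's height and leave its duration alone. If a treatment also impedes recovery, a short record cuts off the very evidence needed to measure that second action.

Twenty seconds suits a transient that halves in three. If my benchmark clears slowly, though, I'll be left with an unfinished trace and a peak that may be partly inflated. I'd call that full recovery and could underrate the newer compound.

And CDN1163 is known to behave this way in HL-1 cells after 2 h. The peak rises, while half-decay grows with dose to something like 50 s. Other activators manage a higher peak at 3–5 s, which points to a separate effect, possibly on the Na⁺/Ca²⁺ exchanger. Palmitate might change its size.

So I'll first book a short pilot at the highest CDN1163 dose to fix the window. For now I'll budget 10 s of baseline plus three minutes per well, sampled at least every 2 s. Sixty wells then need 190 minutes, so I'll reserve three and a half hours and widen the dosing stagger to match. Amplitudes will be scored against same-plate palmitate-plus-vehicle wells, with CDN1163 demoted to a response check. Every well gets a half-decay time, or a lower bound, and I'll treat more than twice vehicle as a working sign of confounding.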